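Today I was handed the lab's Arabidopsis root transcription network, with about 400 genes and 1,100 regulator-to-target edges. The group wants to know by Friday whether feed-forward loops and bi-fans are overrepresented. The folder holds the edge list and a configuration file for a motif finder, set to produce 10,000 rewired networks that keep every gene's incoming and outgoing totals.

My first concern is whether the answer will survive a new seed. If each network is switched from the previous one, those 10,000 could be close relatives, giving too narrow a null and inflated significance. I can't tell without checking.

I'll run four differently seeded chains, keep every count, and compare their histograms, means, standard deviations and verdicts. I'll also estimate effective sample size, N/(1 + 2Σρ), summing autocorrelations over lags for N networks. If the chains conflict, I'll add switches before and between samples. If that fails, Friday's answer is "unresolved."

I also need to see what the finder tests. It may divide by all connected subgraphs of the same size, a total that rewiring changes, and that could flip the verdict. I'm choosing counts now, with concentrations alongside.

For p, I'll use (b + 1)/(N + 1), with b networks reaching our count, and distrust anything below roughly one over the effective size. Two candidates means a threshold of 0.025 each, and I'll check whether their counts move together. The group gets settings, fold enrichments and every chain's p-values.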